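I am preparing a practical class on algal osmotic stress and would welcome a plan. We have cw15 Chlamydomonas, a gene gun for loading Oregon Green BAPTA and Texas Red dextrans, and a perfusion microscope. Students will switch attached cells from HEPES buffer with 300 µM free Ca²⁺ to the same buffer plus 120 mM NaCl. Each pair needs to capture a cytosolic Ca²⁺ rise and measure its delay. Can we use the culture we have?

Keep your cw15 culture and run the class as planned. Wall-deficient cells become a poor choice when the shock is hypo-osmotic, because they can remain silent while walled cells spike. Your students are adding salt, to which such cells can respond more readily than walled ones. Allow two hours of recovery after loading, pick motile cells, and record a baseline before switching solutions. Expect a single spike in most cells, and measure the delay from the salt's arrival to the rise in the green/red ratio. Rehearse once, since cultures vary.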